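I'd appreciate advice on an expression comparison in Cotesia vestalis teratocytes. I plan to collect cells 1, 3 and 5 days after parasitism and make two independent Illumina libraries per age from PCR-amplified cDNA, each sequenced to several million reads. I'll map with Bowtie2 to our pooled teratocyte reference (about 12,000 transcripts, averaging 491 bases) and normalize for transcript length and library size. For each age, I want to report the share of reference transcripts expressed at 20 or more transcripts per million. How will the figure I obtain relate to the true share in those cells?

The detail that matters is how many reads a transcript at your cutoff will receive, since shallow sequencing can make an expressed transcript look absent. With, say, three million mapped reads, a transcript of average length at 20 transcripts per million should collect roughly 60 reads. Even one of 200 bases should get roughly 25. The chance of missing either altogether is negligible. The transcripts that drop out at this depth are those around one per million or below, which you would not count anyway.

Counting noise at the cutoff is roughly 13 to 20% per library, so some borderline transcripts will fall on the wrong side. They will cross in both directions and largely cancel in a total taken over 12,000 transcripts, and your two libraries per age will show how much the figure varies.

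Your figure should therefore be a good estimate of the true share of reference transcripts at or above 20 per million at each age. Deeper sequencing would reveal more rare transcripts but would barely move that percentage.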